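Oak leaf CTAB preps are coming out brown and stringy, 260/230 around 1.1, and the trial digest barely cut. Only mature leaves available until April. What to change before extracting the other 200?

Add a sorbitol wash before lysis. The brown colour is oxidised phenolics and the stringiness is probably polysaccharide, and both inhibit digestion. Mature leaves should still work.

Grind only 50 mg, without midribs, in liquid nitrogen. Wash in 1 to 1.5 ml of cold 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA and 1% PVP-40, with 1% mercaptoethanol added fresh. Spin at 5,000 g for five minutes and repeat until the supernatant is no longer viscous or dark.

Lyse for 45 minutes at 65°C in 3% CTAB with 1.4 M NaCl, 2% PVP and 2% mercaptoethanol, working in a hood. Extract twice with chloroform and isoamyl alcohol, treating with RNase in between. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, precipitate briefly with isopropanol at room temperature, and wash twice in 70% ethanol.

Try eight samples first, looking for pale pellets, 260/230 above about 1.8 and, above all, complete digestion. Spike lambda DNA into one digest, alongside lambda alone. If only the spiked one fails, inhibitors remain, and if both fail, suspect the enzyme or buffer.

For stubborn samples, use an inhibitor removal column, or try dormant buds or twig cambium before waiting for April.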